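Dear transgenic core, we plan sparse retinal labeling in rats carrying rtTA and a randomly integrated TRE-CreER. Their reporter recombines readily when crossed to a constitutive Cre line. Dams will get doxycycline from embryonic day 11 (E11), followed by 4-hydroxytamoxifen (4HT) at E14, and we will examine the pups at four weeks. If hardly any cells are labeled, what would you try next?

A faulty reporter would be most people's guess, but your constitutive cross shows that it works, although its sensitivity to CreER remains to be calibrated.

We would look at the long wait before first induction. A promoter that goes unused while tissues form can lose its capacity to switch on, probably by epigenetic silencing. If your TRE does so, 4HT will meet little CreER, and you could retire a usable line as a poor integration.

In mice with both components at Rosa26, sparse retinal labeling calls for doxycycline from E2–E4, although 4HT follows at E10–E12, and more 4HT doesn't compensate for starting late. We can't assume those dates, or the effect itself, in your rats.

Test the timing before raising the dose. Run several litters with doxycycline from E3 alongside your E11 schedule, keeping its concentration, its stopping day and the 4HT identical, and include doxycycline-only controls. If the wait is responsible, the early litters should label better. Then keep that start and titrate 4HT.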